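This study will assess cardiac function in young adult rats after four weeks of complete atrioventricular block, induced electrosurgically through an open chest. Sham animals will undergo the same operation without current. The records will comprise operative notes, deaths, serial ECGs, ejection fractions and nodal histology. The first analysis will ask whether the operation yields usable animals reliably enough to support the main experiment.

The node can be destroyed from the surface, whereas embedded, energized needles adhere and often cause fatal tears when withdrawn. We will therefore rest a polished, blunt 0.8 mm tip between the fat pad and aorta, coagulating at 25 W for 3 seconds. Aortic clearance will be logged, since 2 mm tips usually cause lethal contact. The primary outcome will be rats alive and blocked at four weeks divided by all rats operated on, because immediate block conceals later losses. Experience elsewhere is inconsistent, so the surgeon must check this yield in a pilot.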